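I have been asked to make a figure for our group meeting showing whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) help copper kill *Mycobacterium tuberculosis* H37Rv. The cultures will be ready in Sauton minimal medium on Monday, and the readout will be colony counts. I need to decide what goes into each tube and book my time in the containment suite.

One dosing session would be convenient, but I need two. Methylglyoxal boosts killing when it arrives with the copper, while pHBA does so with a 24-hour head start.

If I put everything in at once, pHBA could look protective. If I gave both aldehydes a day early, I would expect methylglyoxal to leave more survivors than copper alone. Those reversals come from bench experience, without a measured comparison behind them, but either would spoil my figure.

So on Monday I split the culture and bring the pHBA tubes to 1.2 mM. At the same hour on Tuesday, I dilute methylglyoxal fresh and add it to its tubes, at a dose harmless by itself, as all the copper goes in. Copper sensitivity shifts from run to run, so I want several concentrations. I also need untreated, copper-only and aldehyde-only tubes on matching clocks. After 10 days at 37°C, I plate and compare each combination with its copper-only partner.

I am booking Monday for pHBA and Tuesday for methylglyoxal and copper.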